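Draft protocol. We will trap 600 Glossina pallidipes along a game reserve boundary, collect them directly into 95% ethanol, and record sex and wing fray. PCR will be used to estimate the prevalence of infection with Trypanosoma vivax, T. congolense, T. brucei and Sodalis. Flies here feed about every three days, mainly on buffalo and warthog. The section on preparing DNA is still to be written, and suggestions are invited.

Comments. The assay reports presence, while the claim concerns establishment. When a detector cannot tell these apart, anything resting in the right vicinity inflates the result. In interfacial rheology, particles that merely sink onto an oil-water boundary can register as a stiff film adsorbed to it.

Here, parasites lying in a meal of buffalo blood would register as an infection of the fly, pushing prevalence upward. Their DNA reportedly lasts up to eight days in abdomens, longer than the gap between meals, so choosing hungry-looking flies won't help. In heads it appears to clear within 24 hours, though both timings are preliminary. I suggest this wording:

1. Cut off the head with its proboscis, using a fresh blade, and store the body separately.
2. Freeze the head in liquid nitrogen, crush it, column-purify the DNA and elute in about 60 µL.
3. Run ITS1 PCR for trypanosomes and haemolysin PCR for Sodalis.
4. Score all four organisms from this extract, including T. brucei, which appears in heads much more often than its life cycle suggests.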